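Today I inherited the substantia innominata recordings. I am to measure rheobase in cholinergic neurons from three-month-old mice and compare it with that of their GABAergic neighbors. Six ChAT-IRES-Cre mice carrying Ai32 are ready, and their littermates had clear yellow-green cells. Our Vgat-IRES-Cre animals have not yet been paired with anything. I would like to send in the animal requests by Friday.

Breeding a matching Vgat reporter cross is tempting, but it records lifelong Cre activity and could mark most cholinergic neighbors too. I'll request adults, inject about 30 nl of Cre-dependent mCherry AAV, and patch after four weeks, checking identity by Vgat in situ hybridization.

The Ai32 mice should do, since ChAT crosses generally match viral specificity here. That doesn't hold in every lab or mouse, so whichever I use, I'll stain for ChAT and require at least 95% of labeled substantia innominata cells to be positive. Any mouse with plainly ectopic expression is out.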